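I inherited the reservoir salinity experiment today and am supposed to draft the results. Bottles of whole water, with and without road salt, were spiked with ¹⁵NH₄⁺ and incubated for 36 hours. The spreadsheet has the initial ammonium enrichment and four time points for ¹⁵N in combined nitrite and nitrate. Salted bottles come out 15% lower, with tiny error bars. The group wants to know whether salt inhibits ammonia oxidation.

What did I actually get in the denominator? Only the initial label fraction. If salt stress makes plankton release more unlabeled ammonium, that fraction falls faster, and unchanged oxidation yields less labeled product. Tiny error bars can't reassure me, since all salted bottles would err together, and the curves would barely bend.

I need a rerun that measures ammonium's ¹⁵N fraction at every sampling, so I can divide each slope by its time average.

If we can't measure that, I'll add parallel bottles containing ¹⁵NO₂⁻ and unlabeled ammonium for both treatments, matching nitrogen additions throughout. I'll measure nitrite and nitrate concentrations and isotopes separately at four times. Taking f as nitrite's mean labeled fraction per interval, I get:

Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × Δ[¹⁵NO₃⁻]/(f × Δt).

I must also confirm that nitrate recovers the label lost from nitrite.

For now, I'll write: "Apparent rates were 15% lower with salt, which could reflect either reduced oxidation or increased label dilution."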